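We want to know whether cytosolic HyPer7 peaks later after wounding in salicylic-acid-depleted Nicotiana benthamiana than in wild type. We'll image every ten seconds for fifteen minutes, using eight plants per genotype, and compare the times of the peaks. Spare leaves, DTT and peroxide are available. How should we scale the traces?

Scaling groups separately can manufacture differences if their references behave unequally, much as scaling RNA counts by total reads distorts genes that don't track the total. That could well affect your trace heights. DTT can oxidise HyPer7 in salicylic-acid-depleted leaves, probably by eliciting peroxide, which raises the floor and understates oxidation.

To spoil a conclusion, though, that error has to reach the quantity being compared, and yours is a time. Subtracting one constant and dividing by a positive one leaves the highest point in the same frame.

Scale in the usual way, then. Read 10 mM DTT and saturating peroxide on the spare leaves at three minutes, and plot each trace between its genotype's endpoints in arbitrary units. Take one peak time per plant and compare those. A misplaced floor can't change which genotype peaks first.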